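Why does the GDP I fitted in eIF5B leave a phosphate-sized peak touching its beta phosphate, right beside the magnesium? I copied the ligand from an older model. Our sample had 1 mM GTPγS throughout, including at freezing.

That peak is almost certainly the gamma thiophosphate of GTPγS, which the copied GDP leaves unexplained. It belongs exactly there, with magnesium bridging the beta and gamma groups.

Replace the GDP with GTPγS (ligand code GSP), load its restraints, and delete any inherited waters in the peak before refining. Start with an oxygen facing the magnesium, about 2.1 Å away, since magnesium prefers it to sulfur. Check switches I and II too, as they may have been copied in the GDP conformation.

If the gamma group refines much more weakly than the beta phosphate, you may have a mixture with GDP from the stock or slow hydrolysis. Otherwise, the ligand swap should settle it.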